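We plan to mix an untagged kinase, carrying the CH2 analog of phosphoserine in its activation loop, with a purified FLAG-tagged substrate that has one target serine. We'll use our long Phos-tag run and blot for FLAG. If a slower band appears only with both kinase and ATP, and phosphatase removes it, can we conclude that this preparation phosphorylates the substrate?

You have an unusual residue entering a separation timed for ordinary ones, and such timing can serve a new species badly. Protein carrying this analog can run far above its phosphoserine form and turn diffuse on long runs, so that its amount is underestimated.

For that to mislead you, though, the analog protein must be the one you are scoring. Yours has no tag, so it may well smear without ever showing on a FLAG blot. The substrate carries either serine or true phosphoserine, which is the pair a long run is meant to resolve.

So yes, that result would show phosphorylation by your preparation. Keep the usual run, load the no-kinase, no-ATP and phosphatase-treated reactions alongside, and score the shifted FLAG band.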